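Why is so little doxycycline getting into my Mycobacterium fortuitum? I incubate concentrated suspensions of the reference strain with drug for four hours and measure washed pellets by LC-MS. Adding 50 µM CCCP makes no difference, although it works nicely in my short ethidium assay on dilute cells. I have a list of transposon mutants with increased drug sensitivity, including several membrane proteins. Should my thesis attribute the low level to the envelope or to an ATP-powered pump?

Either conclusion would wrongly dismiss proton-driven pumps. CCCP can raise ethidium while leaving a drug unchanged, even when genetics implicates such a pump. Substrates may differ in their sensitivity to the gradient, or dense cells and long incubations may weaken CCCP. The evidence is narrow and the frequency unknown. Match your assay conditions, report any remaining null as "no detectable CCCP effect," and test the transporters themselves.

1. Pick hits across transporter families and confirm that knockdown sensitizes cells.
2. Induce CRISPR interference for 18–24 hours. Include a non-targeting guide and same-family transporters that were not hits.
3. Split each culture and fix half for one hour in paraformaldehyde, at 2% for ethidium or 4% for LC-MS. This is the key comparison, because fixation halts transport while gross envelope defects persist.
4. Verify that CCCP raises ethidium only in live cells, whereas a known wall defect raises it in both halves.
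5. Start with 20 µM drug for four hours, followed by two cold washes. Calculate A = pellet signal / (initial medium signal × optical density), normalizing both signals to an internal standard.
6. Across biological replicates, calculate R = A(depleted) / A(undepleted) separately for live and fixed cells, since fixation shifts the baseline. R above one only in live cells suggests efflux. R above one in both suggests a permeability defect, possibly with efflux too.
7. Check calcein AM accumulation, which should stay unchanged for a selective pump. Dyes can disagree and never replace the drug measurement.
8. Complement with the guide-resistant gene and its operon partner, alongside a predicted transport-inactive mutant at similar expression. Only active protein should lower accumulation. Growth can mislead here, because inactive protein may partly restore it.

Agreement supports efflux without proving direct transport. Redundant pumps can hide a single knockdown, and the fixed comparison is unreliable if its controls fail or if drug uptake or breakdown requires metabolism.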